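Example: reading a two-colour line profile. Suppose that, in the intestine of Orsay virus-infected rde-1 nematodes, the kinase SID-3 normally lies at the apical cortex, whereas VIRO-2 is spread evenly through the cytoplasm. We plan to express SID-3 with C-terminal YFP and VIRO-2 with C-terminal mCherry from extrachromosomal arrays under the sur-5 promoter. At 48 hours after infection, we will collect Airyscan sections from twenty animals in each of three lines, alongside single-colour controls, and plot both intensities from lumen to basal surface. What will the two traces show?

An intestinal cell in this experiment spends two days making both fusion proteins, possibly supporting viral replication, and then several minutes immobilised under a coverslip. The question is whether any of this moves the proteins before they are imaged.

The first concern is abundance. Multicopy arrays can produce more SID-3 than the cortex has binding sites for, and excess kinase could draw some VIRO-2 towards it. Erasing the contrast would require either enough free SID-3 to swamp a thin, concentrated cortical layer, or recruitment of a substantial share of the much larger cytoplasmic VIRO-2 pool. A raised YFP baseline in bright cells is more likely. Three lines provide a range of expression, and the VIRO-2 single-colour control would reveal recruitment by added SID-3.

The second concern is the cell's condition. Orsay virus usually infects only a few intestinal cells, and heavily infected ones can have a distorted apical surface. Prolonged azide exposure or compression could also disturb the cortex. However, the stated distributions already apply to infected animals, and a few minutes of gentle immobilisation is unlikely to dismantle epithelial polarity. These effects should mainly vary the width and height of the peak.

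Finally, gut granules autofluoresce, and mCherry can persist in lysosomes. Both give discrete spots that are recognisable in the image and occur at inconsistent positions, so they would not mimic a continuous apical band.

The two traces should therefore differ as the supposed localisations predict. YFP will start low in the lumen, peak sharply at the apical cortex, and fall to a lower cytoplasmic level. The mCherry trace will rise at the apical boundary to a broad, roughly flat plateau and drop at the basal surface, with no matching apical peak. Their overlap near the cortex will not by itself indicate association.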